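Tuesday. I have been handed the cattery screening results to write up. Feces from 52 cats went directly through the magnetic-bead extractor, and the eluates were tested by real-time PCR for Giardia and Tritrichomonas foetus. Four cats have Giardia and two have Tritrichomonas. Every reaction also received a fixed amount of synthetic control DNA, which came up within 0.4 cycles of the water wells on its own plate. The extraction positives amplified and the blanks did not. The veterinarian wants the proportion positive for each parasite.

My first question is whether I can believe the negatives. Cat stool extracted directly on beads can leave inhibitors in almost every eluate, which hides weak positives and pulls prevalence down. When that happens, I would try washing 100 mg of stool in 1 mL of 2:1 chloroform:methanol and extracting the dried solids.

The sign would be control DNA amplifying late in the presence of extract. I calculate ΔCt as the Ct with extract minus the mean Ct with water on the same plate, and anything above 1 counts as inhibited. Here the largest possible value is 0.4. Even that corresponds to an apparent recovery of 100 × 2^(−0.4), or about 76%. The control was in every reaction, so I am not relying on a few lucky samples.

These extracts are uninhibited, and I have no reason to spend a day at the fume hood redoing them. I will accept the calls and report 4 of 52 (7.7%) for Giardia and 2 of 52 (3.8%) for Tritrichomonas, each with a binomial confidence interval.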